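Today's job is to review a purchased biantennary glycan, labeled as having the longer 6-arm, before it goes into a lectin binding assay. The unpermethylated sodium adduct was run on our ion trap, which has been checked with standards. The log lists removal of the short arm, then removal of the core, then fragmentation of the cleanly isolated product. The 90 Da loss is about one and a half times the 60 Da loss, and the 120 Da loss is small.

At first sight there is too much 90 Da loss for pure 1→6, and I would normally suspect some of the other isomer. I do know one innocent way to get this pattern. When the 3-arm is the last thing cleaved from the branching mannose, pure 1→6 gives 60, 90 and 120 Da losses near 4:6:1, and reversing the order restores the familiar 5:3.5:1.

The log rules that explanation out. The arm came off first and the core came off last, so the ordinary reference of 5 : 3.5±1 : 1±0.5 is the correct one. I can read the spectrum in the normal way.

The 90 Da loss should be around 0.7 times the 60 Da loss, or about 0.9 at the upper limit. Mine is well above that, yet far below the fivefold dominance needed to call it 1→3 alone. I will report a suspected mixture of arm isomers and keep the vial out of the assay while we query the supplier. I will leave out a percentage, because these empirical ratios are too loose for precise quantitation.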